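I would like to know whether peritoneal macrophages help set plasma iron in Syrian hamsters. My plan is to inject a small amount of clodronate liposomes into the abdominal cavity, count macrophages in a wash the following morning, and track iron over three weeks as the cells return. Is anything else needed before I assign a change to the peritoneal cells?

Yes, you need to examine the liver, whose Kupffer cells recycle iron. In C57BL/6 mice, even 0.0625 mg intraperitoneally removes most of them within a day, and TIM4-negative cells, seemingly of monocyte origin, take their place. Hamsters may be affected similarly, and a wash would miss it. Compare liver, omentum and lavage macrophage counts at 24 hours in four dosed and four PBS-injected animals. Stain for TIM4 then and after repopulation, once you have validated an antibody. Hold off assigning iron changes to peritoneal cells until a second approach supports it.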